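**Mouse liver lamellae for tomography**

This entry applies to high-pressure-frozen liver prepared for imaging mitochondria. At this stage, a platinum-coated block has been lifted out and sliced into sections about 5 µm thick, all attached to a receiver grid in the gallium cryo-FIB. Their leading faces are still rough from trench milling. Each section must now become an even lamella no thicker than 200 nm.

1. Cap the section tops with organometallic platinum for about 20 seconds. Slicing leaves them bare, and even gentle polishing through bare tops leaves curtains (thickness streaks), probably by grooving the face.
2. Polish each leading face through the cap, because rough faces coat unevenly. A current of 1 nA suffices.
3. Coat those faces for about 60 seconds, so that thinning starts through unbroken platinum.
4. Check one lamella by cryo-TEM for a gap-free band and few streaks, since the evidence is qualitative and other labs report mixed results.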